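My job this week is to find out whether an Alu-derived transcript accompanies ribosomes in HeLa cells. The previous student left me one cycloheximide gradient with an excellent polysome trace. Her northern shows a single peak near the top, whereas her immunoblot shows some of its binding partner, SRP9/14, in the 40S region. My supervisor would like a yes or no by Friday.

Profiles like hers can arise when a bound RNA lets go during lysis and centrifugation, so I cannot answer no yet. Gentle cross-linking may miss it too. I will fix cells for 10 minutes at room temperature in 0, 0.5, 1, 2 and 3% formaldehyde, quench, and open them by sonication, which fixed polysomes withstand. I expect to need around 2%, though the precedent is narrow. I will take the dose where the RNA's share at 40S and beyond stops climbing, or the last with efficient lysis, and live with fatter peaks.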